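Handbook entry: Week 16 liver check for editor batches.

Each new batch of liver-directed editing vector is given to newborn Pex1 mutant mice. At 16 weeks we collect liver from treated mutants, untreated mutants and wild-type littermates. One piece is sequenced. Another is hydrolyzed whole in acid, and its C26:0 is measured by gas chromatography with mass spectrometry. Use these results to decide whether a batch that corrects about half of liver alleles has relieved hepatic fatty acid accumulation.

1. Confirm what was assayed. C26:0-lysophosphatidylcholine, measured intact, can stay high despite successful liver correction. Our hydrolysis gives total hepatic C26:0, which does respond, so the ordinary reading applies.
2. Expect values near wild type, because this much editing largely clears the excess by 16 weeks.
3. Calculate (untreated − treated) / (untreated − wild type), with a confidence interval, to scale the response to the controls.
4. Accept values near one as rescue. Investigate the batch if values are near zero, because this pool should have fallen.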